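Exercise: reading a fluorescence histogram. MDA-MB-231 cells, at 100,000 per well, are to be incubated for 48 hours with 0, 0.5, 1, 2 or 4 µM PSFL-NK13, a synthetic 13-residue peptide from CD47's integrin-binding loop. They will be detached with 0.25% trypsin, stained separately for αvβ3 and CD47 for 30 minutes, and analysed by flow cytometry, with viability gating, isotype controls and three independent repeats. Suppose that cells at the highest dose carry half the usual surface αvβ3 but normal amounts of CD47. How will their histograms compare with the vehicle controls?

A flow histogram plots cell number against fluorescence per cell. With saturating antibody, fluorescence above background is approximately proportional to accessible surface antigen, so fewer molecules on each cell move the peak sideways without reducing the area under it.

One concern is that a synthetic peptide could alter staining regardless of its sequence, through charge or residual synthesis reagents. At 4 µM, any accompanying trifluoroacetate would be roughly in the micromolar to low tens of micromolar range, which is negligible in buffered medium. Free peptide is also largely removed during harvesting and washing. A general effect strong enough to distort a twofold difference would probably disturb CD47, isotype staining or viability too, and is unlikely at this dose. A scrambled peptide would help attribute the loss to the sequence, but is not needed to predict the histograms.

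Trypsin could also remove surface epitopes. However, all samples receive the same treatment, so a similar fractional loss preserves their ratio. It would have to reduce the αvβ3 signal almost to background to conceal the difference. That is unlikely with brief, matched detachment, and would be evident from comparing vehicle cells with their isotype control.

At 4 µM, the αvβ3 histogram should therefore shift left of the vehicle histogram, with about half the background-subtracted median fluorescence. This is at most about 0.3 of a decade on a logarithmic axis, so the curves will probably overlap substantially, especially if staining is dim. For illustration, a vehicle median of 500 over a background of 100 would fall to 300. The CD47 histograms should essentially superimpose, as should the isotype controls. This pattern shows reduced surface αvβ3 with preserved CD47, although it does not itself measure whether the two proteins are associated.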